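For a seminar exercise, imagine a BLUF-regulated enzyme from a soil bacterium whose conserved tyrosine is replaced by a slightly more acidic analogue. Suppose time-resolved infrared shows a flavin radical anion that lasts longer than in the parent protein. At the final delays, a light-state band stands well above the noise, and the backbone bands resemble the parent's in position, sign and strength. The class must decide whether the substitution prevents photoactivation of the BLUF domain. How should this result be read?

Question 1. When would infrared spectra of such a variant be too little to go on?

They would fall short if the light-state and backbone signals were missing and the class wanted to infer that the enzyme was inactive. Pulsed measurements can overlook a rare, long-lived state that builds up in steady light, while difference spectra remove anything common to light and dark samples. Purified OaPAC with 2,3-difluorotyrosine at position 6 appears to stop at the radical yet catalyses efficiently under continuous light, although the cause is unknown. Similar spectra from another BLUF enzyme would be a reason to measure its activity in darkness and sustained light, with wild type and a blank.

Question 2. Which observation decides the present case, and how is it examined?

The final spectra decide it, because they contain the signals of a photoactivated domain. First, subtract the baseline recorded before the flash. Second, scale the variant and parent data to their initial flavin bleaches, to allow for different amounts of excited protein. Third, choose a delay at which the radical has decayed in both. Fourth, locate the parent's light-state band and compare the variant's band with it and with the noise. Finally, compare the positions, signs and strengths of the backbone bands. As described, the variant has both a clear light-state band and a normal backbone response. The worry about overlooking an unseen state does not arise.

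Question 3. What should the class conclude, and is another experiment needed first?

The longer-lived radical shows that the substitution alters the early kinetics. The late signals show that the domain reaches its light state nonetheless. Values of kcat and KM would require enzyme kinetics, but the class was asked about the sensor, and the infrared data answer that directly. No further experiment is needed. The class should conclude that the substitution prolongs the radical and that the BLUF domain still photoactivates.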